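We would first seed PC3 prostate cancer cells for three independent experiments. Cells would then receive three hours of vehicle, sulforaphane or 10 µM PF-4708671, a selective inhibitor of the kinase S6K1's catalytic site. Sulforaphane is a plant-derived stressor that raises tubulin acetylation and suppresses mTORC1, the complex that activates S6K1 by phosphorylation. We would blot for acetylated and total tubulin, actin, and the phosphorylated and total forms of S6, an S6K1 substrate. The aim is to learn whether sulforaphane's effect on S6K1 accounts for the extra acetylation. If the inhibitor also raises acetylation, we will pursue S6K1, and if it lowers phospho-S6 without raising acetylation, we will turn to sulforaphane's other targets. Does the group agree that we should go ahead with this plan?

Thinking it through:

Three hours should be enough for the inhibitor to enter cells and act, and tubulin acetylation can change within that time. Total tubulin controls for abundance, while the sulforaphane arm shows whether the response is detectable. S6K2 also phosphorylates S6 and could mask inhibition, but our rule requires phospho-S6 to fall before we accept a negative, so that is covered. Off-target effects could produce a misleading positive, although pursuing S6K1 would soon expose them.

The negative branch depends on both compounds doing the same thing to S6K1, and they do not. Sulforaphane suppresses mTORC1, leaving the kinase dephosphorylated. PF-4708671 blocks the catalytic site while leaving mTORC1 active, and it actually increases S6K1 phosphorylation at Thr389. Both treatments lower phospho-S6, so our blot would make them look equivalent while the S6K1 protein sat in opposite states.

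That would be harmless if S6K1 acted only by phosphorylating substrates. However, its phosphorylation also governs its shape and binding partners, as with eIF3, which holds the inactive form and releases the phosphorylated one. If dephosphorylated S6K1 binds or repositions something that controls tubulin acetylation, such as the deacetylase HDAC6, sulforaphane could act through S6K1 while the inhibitor did nothing. We would then see exactly the result that tells us to look elsewhere, and abandon the right protein. To distinguish these cases, we need to reproduce the dephosphorylated state and ask whether the response requires the protein at all.

We should not adopt the stopping rule as it stands. I am sure the two treatments are not equivalent, and a binding role, though far from certain, is plausible enough to test. Let us run the experiment with a rapamycin arm, and with S6K1 knockdown in the presence and absence of sulforaphane. If neither inhibitor raises acetylation, and efficient knockdown leaves both the baseline and the sulforaphane response unchanged, we can turn to the other targets with good reason.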